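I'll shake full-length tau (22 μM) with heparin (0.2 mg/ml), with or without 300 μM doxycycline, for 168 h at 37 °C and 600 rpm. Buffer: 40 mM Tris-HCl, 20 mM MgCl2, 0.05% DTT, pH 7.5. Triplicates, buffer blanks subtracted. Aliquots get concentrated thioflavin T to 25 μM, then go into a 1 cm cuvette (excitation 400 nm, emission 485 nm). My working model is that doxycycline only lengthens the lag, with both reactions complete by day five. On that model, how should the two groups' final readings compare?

If doxycycline only lengthens the lag and both reactions finish by day five, both should contain about the same fibril mass at 168 h. Equal readings follow only if that mass gives equal fluorescence in both cuvettes.

The treated cuvette, however, still holds nearly 300 μM doxycycline, because adding concentrated dye barely dilutes it. Doxycycline absorbs strongly near 350 nm, and at pH 7.5 with 20 mM magnesium it is largely chelated, which shifts the band to roughly 370 to 380 nm with substantial absorption at 400 nm. A rough extinction coefficient there of 3,000 to 7,000 per molar per centimetre gives an absorbance of about 1 to 2. In a standard right-angle instrument, excitation light crosses about 0.5 cm to reach the observed region, so only about a third to a tenth arrives. An absorbance of just 0.2 would already cost about 20%.

Blank subtraction cannot cancel this loss, even if the blank contains drug. It removes added background, including doxycycline's own fluorescence, whereas absorption multiplies the fibril signal by a factor below one in the treated group alone. With drug-free blanks, that fluorescence would offset some of the loss, with no reason to balance it. Competition for dye-binding sites might lower the signal further, but is less certain and is not needed for a large effect.

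The doxycycline group should therefore read substantially lower even if the lag-only model is correct, with a thioflavin T signal roughly three to ten times weaker despite equal fibril mass. To test the model, measure absorbance at 400 and 485 nm and correct for it, or preferably excite near 450 nm using diluted aliquots. Adding 300 μM doxycycline to finished control fibrils just before reading will measure the artefact, and pelleting followed by SDS-PAGE will compare aggregated mass independently.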